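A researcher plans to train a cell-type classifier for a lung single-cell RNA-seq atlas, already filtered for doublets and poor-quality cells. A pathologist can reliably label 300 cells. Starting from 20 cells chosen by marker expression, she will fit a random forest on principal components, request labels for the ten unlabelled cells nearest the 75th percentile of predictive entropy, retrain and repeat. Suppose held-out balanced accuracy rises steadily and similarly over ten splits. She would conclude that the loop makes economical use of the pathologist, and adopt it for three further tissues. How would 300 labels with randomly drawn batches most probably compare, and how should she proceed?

A steadily rising curve shows that more labels help, and agreement over ten splits shows that this is reproducible. Random labelling would probably produce both features, so neither establishes economy. Label noise and junk cells are minor concerns, given the reliable pathologist and prior filtering.

What matters is which cells reach the pathologist. A lung atlas is usually dominated by a few abundant types, and twenty starting cells will probably miss or barely represent several rare ones. Cells of those types will tend to split the forest's votes and lie near the top of the entropy ranking. The rule passes over almost the entire top quarter in every round. As the classifier improves and real ambiguity becomes confined to a small minority, the 75th percentile increasingly falls among cells of common types that are already classified correctly. Ten cells with nearly identical entropy may also be redundant.

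Retraining then reinforces the familiar types, while poorly learned ones can stay above the sampled band. Some will drift into it, but nothing ensures this. Random batches at least sample every type in proportion to its abundance, with about a quarter of their labels coming from the region this rule skips. Balanced accuracy weights rare types equally, so the omission is costly. Avoiding the highest entropies could protect against doublets and damaged cells, but those have largely been removed.

Random batches would therefore most probably match or beat this loop at 300 labels. That is a moderately confident expectation, with the margin depending on the atlas's composition.

She should switch to querying the highest-entropy cells and, before extending to three more tissues, compare that rule with random batches using identical starting cells, budgets and test sets. An already annotated dataset would allow this without further pathologist time. Adoption should depend on a consistent advantage over random selection.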